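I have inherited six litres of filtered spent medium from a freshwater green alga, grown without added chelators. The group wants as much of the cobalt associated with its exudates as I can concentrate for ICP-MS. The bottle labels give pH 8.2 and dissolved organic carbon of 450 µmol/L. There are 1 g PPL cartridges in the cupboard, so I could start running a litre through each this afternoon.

At pH 8.2 in a low-salt medium, acidic exudates will be charged and will slip through with their cobalt. I should take the filtrate to pH 2 with trace-metal-grade HCl before loading. In river water, protonation roughly quadruples retained carbon while cobalt per carbon hardly moves, giving about four times the cobalt. Algal ligands may behave differently, so I will first compare duplicate litres at each pH, with blanks. I will label the acidified result as cobalt extractable at pH 2, without claiming that the original complexes survived.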